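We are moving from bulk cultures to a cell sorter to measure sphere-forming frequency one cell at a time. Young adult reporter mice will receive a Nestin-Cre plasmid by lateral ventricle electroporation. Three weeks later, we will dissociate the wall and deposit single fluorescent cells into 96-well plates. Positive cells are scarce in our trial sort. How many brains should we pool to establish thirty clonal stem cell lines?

Pooling is unlikely to help, because a sorter can only enrich the cells you labeled. Plasmid delivered from the adult ventricle ends up largely in the ependymal layer, and sphere founders are essentially absent from the labeled pool whether the promoter is Nestin, GFAP or CAG. Expect at best stalled groups of 5-10 cells. Longer feeding, FGF2 or LIF should not be counted on to rescue them.

Sort from tamoxifen-treated GFAP-CreERT2 reporter mice instead, remembering that the positive gate will include other astrocytes. Start with about three animals per labeling route, since the supporting evidence is modest, and verify electroporation histologically in additional mice. Plate some unsorted cells from every brain so that you can distinguish sorting damage from a labeling failure.

Define a positive well by a preset sphere diameter and successful passage. Divide thirty by the number of such wells per brain to get your animal requirement. Zero successes in N wells puts the frequency below roughly 3/N at 95% confidence, ignoring animal differences, and calls for switching routes.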